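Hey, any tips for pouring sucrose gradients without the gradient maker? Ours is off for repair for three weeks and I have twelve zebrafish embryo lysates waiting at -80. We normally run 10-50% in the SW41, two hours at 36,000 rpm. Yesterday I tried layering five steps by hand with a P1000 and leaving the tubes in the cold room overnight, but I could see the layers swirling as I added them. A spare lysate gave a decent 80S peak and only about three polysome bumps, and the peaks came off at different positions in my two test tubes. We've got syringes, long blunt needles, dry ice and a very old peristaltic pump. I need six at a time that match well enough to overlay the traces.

Use the dry ice to freeze each layer before adding the next, so they can't swirl. Make single batches of 50, 40, 30, 20 and 10% sucrose in your usual gradient buffer. Starting with 50%, pipette about 2.2 mL per layer, freezing each solid for 10 to 15 minutes. Check with water first that 11 mL leaves room for your sample, with the final level 2 to 3 mm below the rim.

Pour all twelve plus spares together, cover them and store at -80. Polypropylene tubes tolerate freezing better than Ultra-Clear, but check for cracks. Thaw six upright in the cold room for 12 to 16 hours, away from vibration, keeping that time identical between runs. Load equal volumes, balance and spin as usual.

If tubes crack, underlay unfrozen steps with a blunt needle, starting with 10% and slowly delivering each heavier solution at the bottom. I'd skip the old pump, since pulsing can mix layers.

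Mixing explains the shifting peaks, but perhaps not the few polysomes, as very early embryos naturally have mostly 80S. Run one spare lysate across two gradients before committing your samples. If the traces overlay but polysomes are low for that stage, check for RNA degradation and use fresh cycloheximide at 100 µg/mL.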